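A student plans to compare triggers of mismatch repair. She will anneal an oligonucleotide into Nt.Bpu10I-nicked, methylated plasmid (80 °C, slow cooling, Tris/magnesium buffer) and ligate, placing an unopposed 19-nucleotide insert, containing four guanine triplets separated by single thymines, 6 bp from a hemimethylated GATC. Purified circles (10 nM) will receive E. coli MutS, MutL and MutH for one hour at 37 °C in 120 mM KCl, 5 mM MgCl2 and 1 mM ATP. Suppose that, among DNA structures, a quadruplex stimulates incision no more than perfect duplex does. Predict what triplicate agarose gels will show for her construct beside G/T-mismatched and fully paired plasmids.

Let's start with what the gel measures. MutH nicks the unmethylated strand at the GATC, converting closed circles to open circles, which we can separate with ethidium bromide. We then ask what distinguishes her construct from the controls, apart from a quadruplex.

First, she anneals without potassium, so might we really be testing an unfolded loop? For that to matter, much of the insert would have to stay unfolded and also trigger incision. But four guanine triplets with single-thymine loops form an exceptionally stable parallel quadruplex, and there is no complementary strand to compete. In 120 mM KCl we expect folding to be fast relative to the hour's incubation. Besides, E. coli mismatch repair responds mainly to loops of about four nucleotides or fewer, so a 19-nucleotide loop would be a poor trigger.

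Second, could the structure obstruct MutH only 6 bp away? It might somewhat, but the site remains duplex, and obstruction would only lower an already weak signal. It would matter more if she were trying to prove that quadruplexes cannot activate repair, which we are taking as given.

Third, does the background cancel? Residual nicks and oligonucleotide synthesis errors can both add open circles, and a fully methylated parent plasmid would resist MutH altogether. The paired control should therefore come through the same annealing, ligation and purification. Her longer oligonucleotide may carry slightly more errors, but these should affect only a small minority of molecules, far short of mimicking a mismatch in every circle.

So we predict that the G/T plasmid will be largely converted to open circles in all three gels. Her quadruplex construct will remain mostly closed, with modest background nicking close to that of the fully paired plasmid and well below that of G/T.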